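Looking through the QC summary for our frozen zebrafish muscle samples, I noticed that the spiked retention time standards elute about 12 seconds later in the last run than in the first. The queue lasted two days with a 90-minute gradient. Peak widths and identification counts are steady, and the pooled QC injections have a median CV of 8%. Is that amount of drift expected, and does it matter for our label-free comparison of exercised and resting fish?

That much drift is expected, and it won't harm your comparison. Twelve seconds is about 0.2% of a 90-minute gradient, which is good stability over two days. Small shifts like this usually come from the column ageing, slight temperature changes or gradual evaporation from the mobile phases.

Label-free software routinely aligns retention times between runs and handles considerably larger shifts. Your steady peak widths and identification counts show that the separation held up, and a median CV of 8% in the pooled QCs is direct evidence that the quantification did too. There is no reason to rerun anything.

Go ahead with your usual analysis, leaving alignment on and the matching windows at their defaults. When you make your PCA plot, colour it by injection order as well as by group, particularly if exercised and resting fish were run in separate blocks. Pooled QCs that cluster tightly, with no trend across the queue, mean you can skip any run-order correction.

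Keep the 12 seconds in your QC log as a baseline for this column. In future queues, sudden jumps or shifts of a minute or more would be worth investigating, especially alongside broader peaks or changing pressure.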